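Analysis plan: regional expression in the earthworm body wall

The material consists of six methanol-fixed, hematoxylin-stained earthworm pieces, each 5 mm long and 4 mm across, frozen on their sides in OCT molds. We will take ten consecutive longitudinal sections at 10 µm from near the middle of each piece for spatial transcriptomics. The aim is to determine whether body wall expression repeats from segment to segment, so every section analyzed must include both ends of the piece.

The blocks will be mounted as molded, with their faces aligned to the blade.

We considered whether tilt inside the block could prevent end-to-end sections. That happens when the height difference between a specimen's ends approaches its diameter, as it readily does in threadlike worms. Aligning the face cannot correct it, and the remedy is to re-embed the specimen on a bed of OCT previously sectioned flat on the chuck.

Our pieces, however, are 4 mm thick. The expected number of full-length sections is (d − L tan θ)/t, for diameter d, length L, tilt θ and section thickness t. A level piece offers about 400. A 3° tilt offsets the ends by roughly 260 µm and leaves about 370, whereas we require ten. Re-embedding would add handling with no useful gain.

We will therefore trim to approximately the midline, confirm that both ends are present and collect the series. Body wall spots will be assigned to segments from the tissue images, and expression profiles will be compared between segments within each piece.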